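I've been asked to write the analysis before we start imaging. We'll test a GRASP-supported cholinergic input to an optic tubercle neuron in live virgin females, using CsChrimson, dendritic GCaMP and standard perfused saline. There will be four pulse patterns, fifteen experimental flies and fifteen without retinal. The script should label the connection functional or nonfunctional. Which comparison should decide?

Any comparison of these data sees only a balance, although the label describes a single contribution to it. A positive term can vanish under a negative one, and statistics can't recover either from their total. Our negative term is inhibition from the rest of the brain, which can erase the calcium response under all four patterns. My script could then print "nonfunctional" for a sound connection.

So I need another condition before I need a test. If saline gives nothing, I'll ask for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, followed by the same dendritic imaging in the drugs, and a run with picrotoxin raised to 300 µM. The no-retinal flies must get the drugs too, or I could mistake newly released spontaneous activity for transmission.

I'll integrate ΔF/F from light onset to 1 s after offset, average within flies, and compare the drug-treated groups by Mann-Whitney tests with Holm correction. A stimulus-locked excess will print "functional pathway, suppressed in saline", and continued silence will print "inconclusive".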